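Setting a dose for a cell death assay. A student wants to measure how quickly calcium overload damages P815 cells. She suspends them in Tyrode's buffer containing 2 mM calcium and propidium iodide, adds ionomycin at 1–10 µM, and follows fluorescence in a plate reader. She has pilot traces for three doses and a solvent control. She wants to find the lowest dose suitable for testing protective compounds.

She should titrate directly in the complete buffer, with calcium present from the start.

Order of addition deserves attention when calcium can take the stimulus out of solution. Farnesyl pyrophosphate (FPP) is such a case, since it needs extracellular calcium to kill but can precipitate in buffers that supply it. To economize on FPP, one exposes cells to it in calcium-free saline for about 10 minutes and then adds CaCl₂ to 2 mM.

The stimulus here, however, is ionomycin. It binds calcium and carries it across membranes, and at these concentrations that binding is simply how it works. There is no comparable loss for a calcium-free interval to prevent.

She should therefore record a baseline, add a twofold dilution series with equal solvent in every well, and read until the responses separate from controls. Solvent-only wells show background death, while detergent-treated wells show the maximum signal. After dividing each trace by its baseline, she can choose the lowest dose that responds reproducibly on different days.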